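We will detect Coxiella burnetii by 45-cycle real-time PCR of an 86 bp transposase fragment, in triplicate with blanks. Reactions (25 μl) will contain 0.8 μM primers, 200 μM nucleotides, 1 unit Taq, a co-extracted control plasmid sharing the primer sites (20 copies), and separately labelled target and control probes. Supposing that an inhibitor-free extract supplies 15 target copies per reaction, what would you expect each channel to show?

The control shares the target's primer sites, so the two could compete. However, that matters when one template greatly outnumbers the other and drives the reaction to plateau first. Here they start almost level, at 20 and 15 copies. Each primer is present at 20 pmol, roughly 10¹³ molecules, so both products should cross threshold before reagents become limiting. Sharing may slightly lower the final fluorescence without hiding either signal.

Expect both channels to be positive in all three replicates, at roughly cycles 35–37 depending on probes and thresholds, with about a cycle of scatter. Sampling is very unlikely to miss a 15-copy input. Blanks should be target-negative, with control signal wherever plasmid was added.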